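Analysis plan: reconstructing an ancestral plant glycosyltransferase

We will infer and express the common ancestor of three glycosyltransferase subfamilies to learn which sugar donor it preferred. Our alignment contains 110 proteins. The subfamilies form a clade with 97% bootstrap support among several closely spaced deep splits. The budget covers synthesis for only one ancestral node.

The node will be checked before synthesis, because slowly evolving subfamilies can be left together, with high support, when faster relatives group elsewhere.

We will rank divergence by unique substitutions in nearly invariant columns and by parsimony attachments of 100 separately added random sequences of alignment length and average composition. Branches receiving at least 5% will be removed over roughly four rounds to expose moderate divergence.

If our subfamilies remain the least diverged, we will consider the node unresolved, though not disproved. Because this screen is heuristic, synthesis would then await corroborating indels or introns.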